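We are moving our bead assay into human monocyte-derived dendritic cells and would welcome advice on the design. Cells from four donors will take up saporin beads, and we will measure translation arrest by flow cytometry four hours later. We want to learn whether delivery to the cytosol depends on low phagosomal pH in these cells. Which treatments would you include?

Most people would add bafilomycin and read unchanged escape as pH independence. Yet in mouse MutuDCs, 0.5 µM can leave slight acidification with escape continuing, while ammonium chloride eliminates measured escape. Laboratories get differing results, and the pattern is not established in your human cells, so check for it.

Split each donor's cells among vehicle, bafilomycin and ammonium chloride. Follow pHrodo beads in single-bead cells for the full four hours, alongside ionophore-clamped standards at neutral and about pH 6.5. If the standards overlap, improve the measurement first. Begin with the least ammonium chloride that keeps the signal flat, and confirm that beads still release cargo and the translation reporter works. Titrate the saporin too, because halving the cargo may barely change the responding fraction.

A block by ammonium chloride alone could reflect a mild acid trigger, but also swelling, changed trafficking or poorer release. If escape persists with a mild drop remaining, say only that strong acidification is unnecessary. If it persists at verified neutral pH, call acidification dispensable within your assay's sensitivity.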